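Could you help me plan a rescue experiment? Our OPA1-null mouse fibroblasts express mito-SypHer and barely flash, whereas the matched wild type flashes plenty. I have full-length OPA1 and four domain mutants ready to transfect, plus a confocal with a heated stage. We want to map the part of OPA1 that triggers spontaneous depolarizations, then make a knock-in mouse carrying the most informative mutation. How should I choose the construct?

Most people would rank the constructs by how many flashes they restore. That could commit you to a mouse for the wrong process. Flashes are pH responses to depolarizations, and OPA1-null fibroblasts can lose almost all of them while depolarizing normally. First establish whether there is any triggering defect to map.

1. Image wild-type, null and reconstituted cells in TMRM, initially 20 nM. Collect its 561 nm channel together with SypHer at 488 nm, at 37°C, with frames no more than a second apart. Verify polarized mitochondria, usable TMRM signal and sufficient matrix SypHer range throughout.

2. Build your event list from TMRM alone. Look for rapid losses that recover, setting the cutoff from your own baseline noise because none is universally accepted. A region dropping together is one event. Afterwards, use SypHer to reject focus drift.

3. Label an event coupled when local SypHer climbs above noise within about one frame of the drop. A typical flash peaks at two seconds and ends around eight, sometimes before potential returns.

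4. Compute each cell's drops per minute and its coupling, meaning coupled drops over total drops. Cells with none contribute zero frequency and undefined coupling. Aim for 60–200 drops per condition, spread over at least three experiments.

5. Compare constructs on each measure. If null cells have normal frequency and poor coupling, you are mapping the pH response, and should choose your mutation and frame the mouse project accordingly. Benchmark against full-length rescue, which may restore coupling to only a third or a half of events.

Check the transfected cells' health, as apoptotic stress depresses coupling before cytochrome c release. Poor coupling does not reveal a mechanism, and flashes can occur without fusion. Finally, other groups' findings vary, so confirm the pattern yourself, beginning with untreated wild-type coupling of about 90% or above.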